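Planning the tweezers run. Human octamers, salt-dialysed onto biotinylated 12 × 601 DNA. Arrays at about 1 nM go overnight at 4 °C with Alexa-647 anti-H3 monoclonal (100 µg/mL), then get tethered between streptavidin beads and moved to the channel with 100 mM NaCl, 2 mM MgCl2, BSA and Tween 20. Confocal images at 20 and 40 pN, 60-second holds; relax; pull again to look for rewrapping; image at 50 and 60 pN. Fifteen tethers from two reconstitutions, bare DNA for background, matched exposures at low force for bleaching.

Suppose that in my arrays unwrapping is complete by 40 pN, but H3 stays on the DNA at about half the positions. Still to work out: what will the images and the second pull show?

The two readouts respond to different things. Fluorescence reports antibody on the tether, and hence accessible H3, whether or not DNA is wrapped around it. Rips in the force curve report the release of wrapped DNA. Assuming repeats of about 200 bp, stretched positions lie roughly 70 nm apart, below confocal resolution, so retention must be judged from integrated intensity.

Could the antibody itself keep H3 there? At roughly 670 nM against 24 nM H3, it is in large excess, which disfavours bridging between nucleosomes. It might link the two H3 copies in one octamer and modestly stabilise them, but retaining otherwise departing histones would require an anchor to DNA. Its reach of roughly 15 nm cannot span stretched neighbours, and direct DNA binding would show on the bare control. This is therefore unlikely to explain half the positions.

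Antibody stuck to DNA could mimic retention, while bleaching could hide it, and the planned controls measure both. If H3 left on unwrapping, the signal at 40 pN would fall to the bare DNA level and the second pull would be smooth.

With the stated retention, the images should instead show a bright, short stretch at 20 pN and a longer, possibly patchy one at 40 pN. After correction, it should carry roughly half the fully loaded signal, although some loss may precede the 20 pN image. Fluorescence will probably persist at 50 and 60 pN, with some further decline. The second pull should show less compaction and fewer rips than the first, at most about six of roughly 25 nm each, and probably fewer, because retained H3 need not belong to a particle able to rewrap. Those rips would not prove intact octamers, since H3–H4 tetramers can also produce them.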